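# Detect bacterial expansin's stimulation of HTG at pH 4.5

In vitro, bacterial expansin stimulates hetero-trans-β-glucanase (HTG) to graft insoluble cellulose onto xyloglucan oligosaccharides. Stimulation is strongest at pH 4.5, moderate at pH 6–6.8, and slight or absent at HTG's own optimum of 5.5. Assaying at that optimum can make good expansin look dead, so use pH 4.5.

The dip's cause is unknown. HTG might loosen cellulose itself near pH 5.5, leaving expansin little to add. Expansin might instead relieve pH-dependent, unproductive binding of HTG, but stimulation survives a thousandfold excess of bovine serum albumin (BSA), which argues against nonspecific blocking.

Keep BSA in every reaction to control for general protein effects. If your expansin is in lysate, use matched empty-vector lysate as the control, because buffer alone would credit any lysate or glycerol effect to expansin. For purified expansin, use its storage buffer.

Run triplicates, including inactive-HTG blanks.

1. Wet 20 mg of alkali-treated, washed filter paper with 20 µl of phosphate-buffered saline containing 400–800 ng of expansin or the matched control.
2. Add 10 µl containing HTG, 1 kBq of tritiated xyloglucan oligosaccharide, 0.45 M sodium succinate and 0.1% BSA. Phosphate shifts the pH, so adjust the succinate beforehand until a scaled-up mock mixture reads 4.5.
3. Incubate sealed for 24 hours at 22°C, within HTG's linear range, and stop with 30% formic acid.
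4. Wash with 6 M NaOH for 12 hours at 20°C, then for one hour at 100°C, and rinse in running water overnight. Hot alkali requires resistant vessels and face protection.
5. Scintillation-count the cellulose, subtract the blanks, and divide counts with expansin by counts with the matched control. A ratio reproducibly above 1 shows stimulation.

Expansin without HTG should give only background. At pH 6, stimulation rises with dose and disappears when soluble xyloglucan replaces cellulose. To rank preparations, such as stored against fresh, first check that counts track dose at pH 4.5. Then try reading activities from a reference dose curve run alongside.

The pH pattern holds for *Bacillus subtilis* EXLX1 in clarified *E. coli* lysate with recombinant *Equisetum* HTG, on paper and plant stem celluloses. It may not carry over to cellulase assays, where BSA sometimes matches expansin's benefit. For measuring HTG alone, pH 5.5 remains right.

If you use purified expansin or another protein pair, compare expansin, matched control and buffer at pH 4.5, 5.5 and 6, and choose the pH where expansin most clearly beats its control. Purify the expansin if control lysate stimulates equally, and check both proteins' activity if nothing stimulates.

By default, assay at pH 4.5 with BSA against a matched control.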